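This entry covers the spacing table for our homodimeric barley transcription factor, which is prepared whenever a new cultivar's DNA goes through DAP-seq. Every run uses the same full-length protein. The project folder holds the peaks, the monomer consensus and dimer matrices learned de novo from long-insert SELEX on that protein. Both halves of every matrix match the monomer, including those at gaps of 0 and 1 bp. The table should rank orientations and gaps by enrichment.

Counting consensus pairs fails when close packing makes one half-site prefer different bases. This protein's freely learned matrices show ordinary halves even at the tightest gaps, so use the standard count.

1. Locate monomer matches on both strands of each peak. Use equal-width windows around the summits so that broad peaks do not receive extra weight.

2. Record each pair's gap and whether it is direct, inverted or everted. Keep the motif boundaries fixed, because moving them changes every reported gap.

3. Repeat the count on randomized backgrounds that preserve monomer abundance. Peaks rich in single sites will contain some pairs by chance.

4. Divide each observed count by its mean background count and rank the arrangements. Show the raw counts too, since ratios based on few sites are unstable.

5. Report tight arrangements with no excess as not enriched. The existing matrices justify that reading, and no further motif discovery is needed.

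6. Confirm any newly reported arrangement by gel shift against a single-site probe, because enrichment alone does not show that two subunits bind.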